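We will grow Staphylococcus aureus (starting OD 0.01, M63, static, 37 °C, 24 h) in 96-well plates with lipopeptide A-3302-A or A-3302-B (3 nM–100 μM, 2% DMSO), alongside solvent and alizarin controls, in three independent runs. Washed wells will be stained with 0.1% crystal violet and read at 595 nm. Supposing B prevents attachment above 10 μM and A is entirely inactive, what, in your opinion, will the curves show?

Crystal violet reports retained biomass, so killing or slowed growth could resemble blocked attachment. Here, however, A is assumed inactive, and any growth inhibition by B would deepen its expected decline. Reading culture turbidity before washing would help establish specificity, but the curve's direction is unaffected.

The lipopeptides could also adsorb to polystyrene or precipitate and retain dye. To mask B's effect, the residue would have to survive washing and stain comparably to a biofilm. That is unlikely from micrograms of peptide lacking a strong negative charge, and cell-free wells at 100 μM would reveal it. Alizarin's own colour is confined to its control wells and mostly washes away, while 2% DMSO is generally tolerated and matched throughout.

Finally, M63 must carry the usual carbon, amino acid and vitamin supplements for S. aureus. Their omission would be obvious from barely stained solvent controls.

The curve for A should therefore stay flat near the solvent control from 3 nM to 100 μM. B should track it at low concentrations, then fall around and above 10 μM towards the blank, with only the highest few doses defining the drop. Alizarin should also reduce staining.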